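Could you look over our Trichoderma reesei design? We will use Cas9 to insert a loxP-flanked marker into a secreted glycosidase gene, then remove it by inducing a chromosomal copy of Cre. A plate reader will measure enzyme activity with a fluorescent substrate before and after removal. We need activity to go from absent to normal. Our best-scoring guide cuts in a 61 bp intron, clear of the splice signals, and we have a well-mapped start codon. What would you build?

I would choose a guide near the start codon, even if it scores a little lower. However you insert and remove the cassette, Cre leaves a 34 bp loxP behind. In such a short intron, that scar can substantially reduce gene function although every splice signal survives, possibly by disturbing splicing. Your reader would then show partial recovery from fully excised cells.

Make the donor arms meet about 7 bp upstream of the start codon, deleting nothing, and pick a guide whose target the insertion interrupts. The cassette will separate promoter from coding sequence, while the eventual scar there can be nearly harmless. Use directly repeated loxP sites, trim cloning remnants, and orient the scar so that it adds no start codon.

Confirm loss of activity, induce Cre and purify several isolates. Genotype them with two flanking primers and one cassette primer, looking for only the wild-type length plus the scar.

This advice rests on little evidence, and other labs' results are mixed. Check it by following activity over time in excisants, parent and wild type from equal inocula.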